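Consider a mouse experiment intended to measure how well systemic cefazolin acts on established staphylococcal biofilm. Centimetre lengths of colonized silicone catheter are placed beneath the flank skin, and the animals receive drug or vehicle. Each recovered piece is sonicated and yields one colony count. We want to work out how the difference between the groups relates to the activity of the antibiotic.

Sonication pools bacteria from the outer wall and the lumen. These populations can experience different exposures, because no blood passes through the implant and host tissue and immune cells obstruct its openings.

Let N be the control count, f the fraction sheltered from drug, and s the relative survival of exposed bacteria. In a simplified model where sheltered cells are unaffected, the treated count is

T = N[f + (1 − f)s].

The measured log reduction is therefore

R = −log10[f + (1 − f)s].

Even when s is zero, R cannot exceed −log10(f). If half the population were sheltered, a perfect drug would score only 0.3 log. Adding mice cannot lift that ceiling. To measure s, we must shrink f, which leads to this procedure.

1. Split the 1 cm pieces lengthwise before inoculation, opening every channel and keeping sizes equal.
2. Make starting loads comparable by coating overnight in serum, incubating with about 10⁶ cells/mL for 90 minutes at 37°C, and rinsing. Verify adhesion on spares.
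3. Place all pieces lumen down against the underlying tissue, without overlap, so that drug leaving the tissue meets the biofilm directly. Recheck before closing.
4. Treat when untreated counts plateau. Day three is an estimate from dexamethasone-immunosuppressed mice and needs local confirmation. Collect a pretreatment group, since killing means falling below that starting burden.
5. Record orientation and plugging at removal. Average log10 CFU within each animal, and estimate R as the vehicle mean minus the treated mean. Repeat on separate occasions.

The true f is unknown, evidence on it is sparse, and it may be small for some drugs. Pilot the procedure with an antibiotic expected to work, and compare intact with split pieces if it fails. Because we have removed the enclosure, R describes exposed biofilm and cannot demonstrate cure of a closed device.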